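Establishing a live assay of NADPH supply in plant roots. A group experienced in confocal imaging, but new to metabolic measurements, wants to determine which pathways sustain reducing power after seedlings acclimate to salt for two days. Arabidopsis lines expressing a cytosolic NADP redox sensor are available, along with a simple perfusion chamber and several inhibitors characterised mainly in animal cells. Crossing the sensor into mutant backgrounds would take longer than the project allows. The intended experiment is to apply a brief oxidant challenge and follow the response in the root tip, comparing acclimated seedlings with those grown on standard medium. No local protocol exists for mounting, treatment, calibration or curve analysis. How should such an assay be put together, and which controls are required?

Acclimate the seedlings without inhibitors, then inhibit briefly just before the oxidant pulse, since two days of drug would alter acclimation and invite compensation and off-target effects. The settings below are starting points for a pilot.

Transfer five-day-old seedlings to half-strength MS with or without 100 mM NaCl for two days, adding an iso-osmotic sorbitol group if salt specificity matters. Secure roots under mesh and perfuse at 1 to 2 mL per minute with MES-buffered medium at pH 5.7, maintaining each group's salt level. Omit sucrose, which feeds NADPH production, and fix the time of day. After 30 minutes of settling, image the same developmental zone every 10 seconds.

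Record five minutes of baseline, a two- to five-minute pulse, and 20 minutes of washout. Titrate diamide over 0.25 to 2 mM for a reversible, nonsaturating response. Peroxide is more physiological, but acclimation changes its scavenging. Finish with saturating oxidant to establish the oxidised limit. DTT does not directly calibrate NADP sensors, so report relative ratios.

Give inhibitors for 30 to 60 minutes and throughout recording. Start with the oxidative pentose phosphate pathway, the likeliest major source in roots. 6-Aminonicotinamide has been used in plants, but needs metabolic activation and may take longer. Treat every compound as unvalidated until you show target inhibition, for example 6-phosphogluconate accumulation for this one, and seek agreement from an unrelated inhibitor. Without that, a negative result means little.

In both growth conditions, include vehicle, inhibitor without oxidant, perfusion alone, and sensor-free roots for autofluorescence. Check pH artefacts with a nonbinding sensor variant or pH reporter, and viability with propidium iodide afterwards.

Use eight to ten roots per group across at least three sowings. Compare baseline, peak, recovery half-time and final plateau, retaining nonrecovering roots through the fraction recovered at a fixed time. Fit the plateau freely and measure half-time against each root's own recovery, since an inhibitor can leave recovery incomplete without slowing it. The key test is the interaction between acclimation and inhibitor. Recovery reflects consumption as well as supply, so support the main finding with enzyme activities or existing mutants assayed biochemically, which needs no crossing.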